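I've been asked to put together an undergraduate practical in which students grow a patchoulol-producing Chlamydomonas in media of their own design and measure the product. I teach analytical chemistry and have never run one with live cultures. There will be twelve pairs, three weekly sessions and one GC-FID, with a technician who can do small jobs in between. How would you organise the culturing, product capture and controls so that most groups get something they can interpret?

I'd have each pair change one ingredient of TAP medium, capture the product in a dodecane overlay and compare against their own TAP control. Limiting the design keeps most cultures alive and the results interpretable. Offer acetate, ammonium or phosphate at a quarter to twice the usual level, all at pH 7.

Run a pilot a month ahead to establish the titre and calibration range, and check your local GMO requirements. Chlamydomonas normally tolerates dodecane in TAP, but that may not hold in every medium, so pilot the most extreme recipes with and without it and drop any where the overlay slows growth. The technician can then prepare sterile stocks and flasks, and start the class preculture four days before session one.

In week one, each pair sets up two control and two test cultures, using 20 mL in 100 mL flasks at an OD750 of about 0.1. Wash the inoculum first to limit nutrient carryover, and add 2 mL of filter sterilised dodecane. Shake at about 120 rpm and 25 °C under roughly 100 µmol photons/m²/s. Check that you have room for about 60 flasks, including shared parental strain controls, uninoculated blanks, spiked recovery flasks and spare producers. The technician need only inspect and rotate them midweek.

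In week two, students recover and centrifuge the overlay, measure culture OD and prepare standards. Dilute samples and standards identically in solvent containing an internal standard such as alpha-humulene. Patchoulol at 1 to 100 mg/L is a sensible starting range. On a 5% phenyl column, try 80 to 280 °C at 15 °C/min, using splitless injection if peaks are small. Around 75 injections will take 25 to 30 hours, so run them between sessions. Without an autosampler, pool duplicates and spread the injections over the week.

In week three, students calculate titre per litre of culture and per OD, remembering the tenfold volume ratio. The 24 control flasks give a class estimate of variability for judging their differences.

Freeze the pilot overlays in glass vials, so that anyone whose cultures fail still has real samples to analyse.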